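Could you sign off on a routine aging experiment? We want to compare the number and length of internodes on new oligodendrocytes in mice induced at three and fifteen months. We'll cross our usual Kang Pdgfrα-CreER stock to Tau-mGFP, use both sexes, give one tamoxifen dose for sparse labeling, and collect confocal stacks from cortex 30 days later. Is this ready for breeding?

Before you commit, notice that the plan trusts a familiar driver to behave the same way in a new cross. What you see is recombination filtered through a reporter's own sensitivity and expression pattern, so changing the reporter can change which kinds of cell appear.

You need isolated cells whose sheaths can be followed back to one soma. Kang is confined to the oligodendrocyte progenitor (OPC) lineage with Rosa26-YFP, but Tau-mGFP can turn that into pervasive labeling, whether you look after a week or a month. A single dose does not make it sparse. The evidence is slim and the cause unsettled, with recombination in neurons one possibility, but you risk aging mice for fifteen months to obtain unreadable stacks.

Please breed with the less efficient Rivers Pdgfrα-CreERT2 line instead. Stain a few young adults for GFP and PDGFRα at days 7 and 30, with vehicle-treated and Cre-negative animals, and start the aging cohort only once you can resolve individual cells. Some green cells will be OPCs, so don't count them all as oligodendrocytes. If you also find that age alters cell production, confirm it in Kang mice without Tau-mGFP by EdU and CC1 staining. Give 0.2 mg/mL EdU in water from day 7 for about 24 days, checking that nearly all OPCs are labeled at both ages.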